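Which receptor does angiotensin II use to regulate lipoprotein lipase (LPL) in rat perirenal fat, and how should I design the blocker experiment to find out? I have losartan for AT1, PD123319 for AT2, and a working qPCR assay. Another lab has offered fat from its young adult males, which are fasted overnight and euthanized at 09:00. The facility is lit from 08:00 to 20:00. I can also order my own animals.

Order your own, because an antagonist is informative only when there is a response to block. Suppression of LPL depends on phospholipase C β4 (PLCβ4), which fasting reduces. Simply feeding the donated rats would leave a second problem, since PLCβ4 is high from mid-light until lights-off, and fat taken around lights-on can fail to respond even in fed animals. All your groups could look alike whichever receptor is involved.

1. Begin euthanasia at 14:00, six hours into your light phase. Let additional animals run slightly later rather than earlier, and log the times. Food and water should stay with them throughout transport and holding.
2. Establish the response first. Support for this timing is sparse and may not extend to females or other depots, so try both 08:00 and 14:00 collections. Compare their ΔΔCt values directly and size the main experiment from the variability.
3. Remove the perirenal fat quickly and freeze a portion. Leave out inguinal fat, where the hormone raises LPL.
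4. Distribute each animal's tissue across six conditions: vehicle, angiotensin II, each blocker alone, and each blocker with angiotensin II. Add blockers first, with identical preincubation for all wells.
5. Treat for a fixed period between 12 and 24 hours. Use 1 µM hormone as the benchmark, remembering that blood levels are far lower.
6. Take LPL Ct minus reference Ct as ΔCt. Within each rat, subtract the matching hormone-free ΔCt from the hormone-treated ΔCt to get ΔΔCt. Relative expression is 2^(−ΔΔCt).
7. Compare ΔΔCt with and without each blocker, paired by rat. A blocker that pulls it toward zero implicates its receptor.

Should angiotensin II alone do nothing, draw no conclusion about receptors. Check your time log, food access and PLCβ4 protein in the frozen portion. Phorbol myristate acetate at 10-100 nM acts beyond PLCβ4 and will help show whether the rest of the pathway is intact.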